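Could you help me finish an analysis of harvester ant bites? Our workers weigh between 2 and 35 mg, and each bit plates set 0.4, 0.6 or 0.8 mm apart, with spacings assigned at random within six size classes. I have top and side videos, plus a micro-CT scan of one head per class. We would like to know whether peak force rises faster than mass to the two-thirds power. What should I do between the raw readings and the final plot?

A quick fit would treat every bite as a peak, and a quick repair with one force-angle curve could leave you further from the truth. Your small workers open wider, but their best angle may be wider too. If the large workers are further from their own optimum, the slope needs steepening where a common curve may flatten it. Here is my plan.

First, digitise the joint axis, contact point and opening angle θ. Convert readings to tip force as reading × (contact out-lever/tip out-lever)/cos α, where α separates bite direction from sensor axis. Take both levers perpendicular to the joint axis, and allow for any changing sensor leverage.

Second, swing each scanned mandible digitally to obtain fibre length L, pennation φ and effective in-lever Li at every angle. Measure muscle volume V and out-lever Lo, then write:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

Lopt is optimal fibre length. Lacking closer values, use the leaf-cutter ant peak stress σ = 1.16 MPa and shape β = 5.34.

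Third, and most important, use nonlinear least squares to fit the angle at which L equals Lopt six times, once per class. Your mixed spacings make this possible. Try for eight or more workers within about 25% of each scanned ant's mass. Regress the six angles on mass, and merge them only if the data justify it.

Fourth, express each class's curve as a fraction f of its maximum. Regress log(tip force/f) on log mass and compare the confidence interval with two-thirds. If f declines with mass, your exponent will rise.

Finally, verify that scatter falls, residuals lose their dependence on angle, and any trend in optimum holds without poorly sampled classes.

The shift has been inferred in only one species, assuming maximal activation, negligible passive forces and size-independent σ and β. Fitting well does not prove it, so consider measuring some small and large workers across their full gape range.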